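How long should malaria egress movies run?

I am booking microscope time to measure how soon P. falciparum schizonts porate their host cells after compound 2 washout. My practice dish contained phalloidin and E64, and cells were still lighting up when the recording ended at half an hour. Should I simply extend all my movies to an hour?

Choose the length from a dish without E64, and collect your timings that way too. E64 permits vacuole rupture and poration but can roughly double their time from washout and blur differences between lines, so longer movies may just capture the drug's delay. Film an E64-free pilot for about 30 minutes and adjust from there. If you miss poration, report host rupture, normally seconds later, as its upper bound. Reserve E64 for a separate dish asking whether poration occurs. Findings differ among labs, so compare the two dishes yourself.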